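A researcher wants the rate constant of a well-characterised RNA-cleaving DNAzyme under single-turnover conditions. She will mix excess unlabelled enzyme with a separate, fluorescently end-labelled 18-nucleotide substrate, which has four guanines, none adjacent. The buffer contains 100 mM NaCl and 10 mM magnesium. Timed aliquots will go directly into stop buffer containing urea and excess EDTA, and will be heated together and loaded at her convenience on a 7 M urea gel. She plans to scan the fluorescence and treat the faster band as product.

**1. When can a faster band be something other than product?**

Some intact guanine-rich DNA strands fold within minutes when a heated, salty sample cools. They remain folded in 7 M urea and mimic shorter strands, and in a selection they can take over the pool. Guanine-rich or unknown sequences therefore call for desalting, five minutes at 90 °C, immediate loading and confirmation of both fragments.

**2. Does that concern apply to her measurement?**

No. Her samples are salty, but the scanner sees only the short substrate, which has no guanine runs and cannot form this fold. The DNAzyme is a separate, unlabelled strand, so it would give no band even if it folded. Excess EDTA stops the reaction by binding the magnesium, and precipitating every aliquot would only add work.

**3. How should she obtain the rate?**

For each time point, she divides the fast-band intensity by the sum of both bands to get the fraction cleaved, F. She then fits F = A(1 − exp(−kt)), where A is the final extent and k is the observed rate constant. She should use her stop buffer as planned and read the faster band as product.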